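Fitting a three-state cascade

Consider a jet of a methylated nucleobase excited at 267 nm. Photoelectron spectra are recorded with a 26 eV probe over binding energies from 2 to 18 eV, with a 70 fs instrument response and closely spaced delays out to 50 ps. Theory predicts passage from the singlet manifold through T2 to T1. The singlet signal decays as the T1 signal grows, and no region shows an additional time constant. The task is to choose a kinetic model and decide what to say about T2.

Use the ordinary sequential fit, and report T2 as kinetically unresolved. Integrate separate spectral regions, fit them with populations convolved with the instrument response, and test whether one constant describes both the singlet decay and the T1 rise. Inspect the residuals before adding any component.

An absent intermediate needs more investigation when the probe has little energy to spare. Ionization usually removes the excited electron and preserves the hole, so a state with a deep hole may require a cation state that the probe cannot reach. Even a long-lived population can then escape detection. Here the photon carries 26 eV, and the recorded window covers the binding energies at which these valence excited states would appear. That explanation does not apply, and no different probe is needed.

The usual interpretation therefore stands. If T2 takes part, it probably drains too quickly to accumulate, unless its spectrum overlaps that of a neighbouring state. Quote the resolved constants with their uncertainties, and do not assign T2 a lifetime that the data do not determine.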